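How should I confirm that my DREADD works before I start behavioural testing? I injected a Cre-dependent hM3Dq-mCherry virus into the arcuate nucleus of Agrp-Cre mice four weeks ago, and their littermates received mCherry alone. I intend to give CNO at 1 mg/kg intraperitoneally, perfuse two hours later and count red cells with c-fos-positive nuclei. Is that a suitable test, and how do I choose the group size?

**Best answer:** Yes, c-fos suits your experiment. It can mislead when AgRP neurons are stimulated through a Gs-coupled DREADD, which can phosphorylate CREB and promote days of feeding with no detectable c-fos response. Those experiments should be validated and powered on phosphorylated CREB (pCREB). Your receptor, hM3Dq, couples to Gq. It depolarizes these neurons and induces c-fos, while pCREB may stay at baseline, so go ahead as planned.

1. Set up three groups: hM3Dq with CNO, hM3Dq with saline, and mCherry alone with CNO. The last reveals any drug effects that do not depend on the receptor.
2. Accustom the mice to handling, and test them freely fed, early in the light phase. Hunger activates AgRP neurons and would raise your background.
3. Inject your planned dose and perfuse at two hours, staggering the animals to keep the interval constant.
4. Stain matched arcuate sections for c-fos and mCherry, processing all groups together. Native fluorescence alone can miss weakly expressing cells.
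5. Count blind to treatment. For each mouse, calculate 100 × (cells positive for both c-fos and mCherry) / (mCherry-positive cells).
6. Use a pilot to estimate the difference between groups, Δ, and the standard deviation between mice, σ. About 16(σ/Δ)² + 1 mice per group gives 80% power at a two-sided α of 0.05. Round up, and allow extra animals for missed injections.
7. Compare the activated group with each control, treating the mouse as the unit of analysis, and report the differences with confidence intervals.

Expect an increase of tens of percentage points. If you see none, take that seriously and check viral placement, receptor expression, the CNO solution and the antibody before beginning your behavioural work.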